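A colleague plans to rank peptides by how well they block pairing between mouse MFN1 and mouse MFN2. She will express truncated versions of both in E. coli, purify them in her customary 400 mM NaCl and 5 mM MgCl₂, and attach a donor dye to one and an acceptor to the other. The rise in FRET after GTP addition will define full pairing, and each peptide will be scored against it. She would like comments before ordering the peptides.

The ranking depends on both partners being free to pair when GTP arrives. Under these conditions, truncated human MFN2 emerges with host nucleotide, mostly in dimers that persist after hydrolysis. Similar behavior in either mouse protein could shrink the FRET response and confound the peptide scores. Truncated human MFN1 escapes the problem, but that does not clear its mouse counterpart.

She should test both preparations before labeling. This requires denaturing known amounts, measuring released GTP and GDP against standards by HPLC, and sizing untreated samples by gel filtration with light scattering. Sizing by itself would overlook GDP-bound monomers.

For any protein carrying nucleotide, she should first try lysis and Ni-NTA at pH 7.5 in 1 M NaCl, then overnight dialysis in 800 mM NaCl, with magnesium absent from every step before gel filtration. This treatment, which may relax the protein's grip on nucleotide, yields empty human MFN2 monomer. I recommend ordering the peptides once both mouse proteins test as empty monomers and give a GTP-dependent signal.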